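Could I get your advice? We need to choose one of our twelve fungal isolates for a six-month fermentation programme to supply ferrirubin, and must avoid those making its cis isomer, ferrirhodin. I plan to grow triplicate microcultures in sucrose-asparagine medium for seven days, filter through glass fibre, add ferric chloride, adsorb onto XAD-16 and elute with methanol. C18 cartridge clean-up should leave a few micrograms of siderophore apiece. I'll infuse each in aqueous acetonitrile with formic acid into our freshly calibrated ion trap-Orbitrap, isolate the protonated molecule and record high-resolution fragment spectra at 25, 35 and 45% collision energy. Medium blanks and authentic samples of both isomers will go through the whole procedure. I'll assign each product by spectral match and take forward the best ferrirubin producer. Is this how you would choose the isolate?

Picture the two molecules as the instrument receives them. Ferrirubin and ferrirhodin have the same formula, peptide ring and connectivity, differing only in the double-bond geometry of their three acyl groups. With direct infusion, we isolate both together, and no improvement in calibration or resolving power separates their masses.

Everything therefore rests on fragmentation. We should expect largely the same fragment masses, and collisional heating may scramble the geometry before the ions break. Intensities could differ, for example if the cis groups lose water or form a lactone more readily, but we cannot count on that at any of the three energies. The authentic samples would reveal whether a difference exists, yet they cannot supply one. Moreover, each standard is a single isomer, whereas an isolate may make both, or related compounds with mixed cis and trans groups. A substantial ferrirhodin fraction could hide within a spectrum whose best match is ferrirubin.

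Could the preparation itself mislead us? Isomerization or selective loss on the resins should show up in the processed standards, provided we can distinguish them, and medium blanks cover background ions. Adding ferric chloride puts both products into the same iron-bound form. Ion suppression is less well covered, because each fungus contributes its own metabolites, so the strongest infusion signal need not identify the best producer.

We need a measurement that responds to shape. NMR would do that, but a few micrograms of partly purified, paramagnetic complex is unsuitable. Reversed-phase chromatography should distinguish these isomers at that scale, and their iron complexes absorb visible light similarly.

I would make one change before choosing: replace infusion with C18 LC-MS with in-line absorbance detection, using a gradient that resolves a mixture of your two standards. We can then assign isomers by retention, confirm mass, and rank isolates without detectable ferrirhodin by ferrirubin peak area near 435 nm. I am quite confident that spectral matching alone risks committing six months to the wrong isolate.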